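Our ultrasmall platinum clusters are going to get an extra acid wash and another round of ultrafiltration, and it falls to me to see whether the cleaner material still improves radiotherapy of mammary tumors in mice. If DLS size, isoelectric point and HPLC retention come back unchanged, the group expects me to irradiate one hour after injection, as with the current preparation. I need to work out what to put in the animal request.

I'll put a blood comparison of the two preparations first. That means about three mice each, the same intravenous mass dose, and platinum measured by ICP-MS just after injection and at 1, 4 and 24 hours.

My reason is that those three bench tests can stay the same while clearance changes. Acid-treated, bismuth-exchanged polysiloxane particles can pass them all yet circulate longer in mice and hold in tumor for a day instead of hours. That is a different material, so I'll count the kinetics of our washed platinum as unknown until I've measured them.

Overlapping blood curves would leave me just one more job, which is to confirm tumor uptake at one hour before keeping that interval. Different curves mean mapping platinum over time in tumor and adjacent tissue, since metal amplifies dose in both. From that map I'd choose the tumor peak for a quickly lost preparation, or a time after blood clearance for a retained one.

I'll request six mice for bleeding plus a tumor-bearing group for uptake, and set the irradiation hour from their results.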